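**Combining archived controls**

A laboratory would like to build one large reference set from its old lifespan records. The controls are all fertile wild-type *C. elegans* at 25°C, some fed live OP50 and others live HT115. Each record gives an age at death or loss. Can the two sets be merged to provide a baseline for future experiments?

A nonsignificant logrank result cannot justify pooling. Here HT115 adds about 15% to mean lifespan, mainly through fewer early deaths, and logrank can miss this as the curves converge.

Before opening the records, specify the generalized Wilcoxon test, which emphasizes early mortality. Compare cohorts run concurrently and report both tests. Above all, calculate a confidence interval for the difference in Kaplan-Meier means. Pooling requires replicated comparisons and an interval excluding any difference that would matter. A shift of the expected size would distort later comparisons, so keep one reference set per food.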